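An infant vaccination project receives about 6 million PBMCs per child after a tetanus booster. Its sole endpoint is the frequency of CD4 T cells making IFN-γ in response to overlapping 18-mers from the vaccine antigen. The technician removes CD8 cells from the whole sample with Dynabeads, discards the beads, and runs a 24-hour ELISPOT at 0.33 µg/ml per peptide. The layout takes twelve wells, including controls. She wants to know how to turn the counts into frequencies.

Start from what produces the signal. A CD4 cell meets its peptide on a class II molecule, releases IFN-γ, and leaves one spot. Removing CD8 cells eliminates the other main source of peptide-specific spots while leaving monocytes and B cells to present antigen. Apart from handling losses, the remaining suspension holds all the CD4 responders in the draw.

It follows that N starting PBMCs supply N/500,000 wells, each representing 500,000 original cells. Six million therefore supply the twelve required.

Throwing beads away becomes wasteful when both subsets must be measured from little blood. In that case, the attached CD8 cells can serve as the second assay at 3.3 µg/ml per peptide, sparing a separate CD4-depleted aliquot. Here the only endpoint is the CD4 response. The sample is never divided, and the beads carry nothing the project needs. The CD4 cells are already unbound and receive a suitably low dose.

She should continue as planned, resuspending in 1.2 ml and plating 100 µl per well. The mean peptide count minus the mean negative control count gives responders per 500,000 starting PBMCs.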